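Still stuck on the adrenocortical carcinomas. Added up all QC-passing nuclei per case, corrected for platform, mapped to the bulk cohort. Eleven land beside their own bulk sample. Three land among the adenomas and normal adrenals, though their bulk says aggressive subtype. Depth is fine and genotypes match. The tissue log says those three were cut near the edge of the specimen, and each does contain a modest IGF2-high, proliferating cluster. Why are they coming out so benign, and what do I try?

Most likely those edge pieces are largely normal adrenal cortex, which swamps the carcinoma when you sum all nuclei. The IGF2-high, proliferating cluster is probably your tumor, and matching genotypes wouldn't distinguish the two.

Run inferCNV or Numbat, using normal cortex as the reference if available. Expect broad copy-number changes in that cluster and flat profiles in the other steroidogenic nuclei. An adjacent H&E is a quick cross-check.

Then sum only malignant nuclei, including noncycling ones, and make that your primary profile even though the reference is whole tissue. This doesn't improve matching in every tumor type, so redo the correction and mapping for all fourteen, checking that the three join their bulk samples and the eleven stay put. A few hundred nuclei usually suffice, but resample them to check the call is stable.

If the benign-looking nuclei share the tumor's copy-number changes, you may have sampled a better-differentiated region. In that case, or if tumor nuclei are too few, recut centrally from a pathologist-marked area.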